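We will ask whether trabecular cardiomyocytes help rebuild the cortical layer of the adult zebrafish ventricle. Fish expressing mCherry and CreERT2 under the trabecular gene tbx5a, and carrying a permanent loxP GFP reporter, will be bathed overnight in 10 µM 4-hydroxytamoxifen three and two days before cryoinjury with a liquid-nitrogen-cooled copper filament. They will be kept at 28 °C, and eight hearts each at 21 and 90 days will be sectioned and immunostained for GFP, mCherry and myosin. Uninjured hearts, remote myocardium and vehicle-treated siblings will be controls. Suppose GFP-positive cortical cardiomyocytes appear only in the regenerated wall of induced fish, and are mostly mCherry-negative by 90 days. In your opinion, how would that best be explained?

If I imagine this experiment misleading me with every control clean, the weak step is the end of the labelling window. Residual 4-hydroxytamoxifen could label cortical cells that briefly switch on tbx5a after injury. Vehicle siblings lack the drug, while uninjured and remote myocardium lack the local injury response, so none would reveal it.

How much would that take? The drug would have to remain at recombining levels until cortical cells had activated the transgene and accumulated CreERT2, probably several days after the last bath. It is lipophilic, but this is the active metabolite, with no tamoxifen reservoir feeding it, and the fish are clearing it into fresh water at 28 °C. The explanation also needs cortical cells to turn on a trabecular gene and then turn it off, for which nothing here gives evidence. I think it an unlikely main source, although a cohort with a washout of a week or two would test it.

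Could rare cortical cells labelled before injury have expanded instead? Uninjured and remote cortex are negative, so such founders would be very scarce and should give occasional isolated clones, rather than labelling that recurs across hearts.

My best explanation is therefore that trabecular cardiomyocytes contributed to the new cortical layer and changed identity. GFP permanently records their earlier tbx5a expression, while loss of mCherry shows that they have since switched it off. Double-positive cells in the wall at 21 days would support that transition. This shows a trabecular contribution, without excluding one from surviving cortical cells.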